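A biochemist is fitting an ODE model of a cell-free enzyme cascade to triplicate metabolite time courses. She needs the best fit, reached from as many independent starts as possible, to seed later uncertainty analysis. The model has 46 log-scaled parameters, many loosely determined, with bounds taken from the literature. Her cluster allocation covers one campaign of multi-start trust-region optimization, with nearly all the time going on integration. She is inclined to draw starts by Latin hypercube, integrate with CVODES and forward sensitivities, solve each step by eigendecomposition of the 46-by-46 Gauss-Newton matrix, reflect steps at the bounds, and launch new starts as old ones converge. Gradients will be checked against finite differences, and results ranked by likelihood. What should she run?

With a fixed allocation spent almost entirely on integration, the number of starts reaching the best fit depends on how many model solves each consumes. Every poorly predicted step spends a solve for little progress, so I would look at how far each step trusts the Gauss-Newton approximation. Eigendecomposition uses it in all 46 directions, including those the data barely constrain. Would a more restricted step waste fewer solves? One could argue either way, and it is only from experimental results, still few in number, that a preference has emerged. The exact solver tends to deliver fewer best-fit runs per gradient evaluation than one limited to the gradient–Newton plane. This does not hold for every model or laboratory, and the cause is unsettled.

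She should plan the campaign around the two-dimensional subspace solver, with her sampling, integration, gradient check and reflection unchanged. To verify the choice, she can give both solvers the same few dozen starts and count endpoints within two log-likelihood units of the overall best, looking at both that count and the gradient evaluations spent. Unless exact steps are clearly ahead, the remaining starts should use the subspace.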